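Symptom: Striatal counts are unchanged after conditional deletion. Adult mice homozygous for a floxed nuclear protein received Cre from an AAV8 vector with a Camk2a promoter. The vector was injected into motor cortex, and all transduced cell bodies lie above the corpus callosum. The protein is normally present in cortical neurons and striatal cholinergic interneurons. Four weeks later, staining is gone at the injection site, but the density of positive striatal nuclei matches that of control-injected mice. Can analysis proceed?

A floxed gene is lost only from cells that have contained Cre, or whose precursors did. With the inherited BAC Camk2a-iCre transgene, that includes about 80% of striatal cholinergic interneurons, so a protein largely restricted to them can vanish from 80–90% of its usual striatal nuclei while the cells live on. In these mice, however, Cre came from a local injection and stayed in cortex. Striatal interneurons send no axons there and were not transduced. Unchanged striatal counts are therefore the expected result. Proceed with the analysis as a local cortical knockout.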